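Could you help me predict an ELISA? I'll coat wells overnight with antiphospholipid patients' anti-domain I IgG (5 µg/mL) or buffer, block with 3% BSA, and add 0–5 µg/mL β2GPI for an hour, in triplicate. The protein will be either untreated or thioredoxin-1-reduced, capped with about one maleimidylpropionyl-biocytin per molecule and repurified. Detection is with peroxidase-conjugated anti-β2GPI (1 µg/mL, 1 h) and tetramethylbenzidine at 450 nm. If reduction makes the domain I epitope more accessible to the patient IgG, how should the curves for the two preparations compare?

The signal tracks how much β2GPI the patient IgG retains, so a more accessible epitope means more capture at subsaturating concentrations. Could the detection antibody simply favour reduced protein? That is unlikely to contribute much. Thioredoxin mainly opens one disulfide in domain V, a single small label is more likely to mask an epitope than improve it, and an hour at 1 µg/mL should detect both captured forms well.

Expect both curves to rise with concentration, with reduced β2GPI shifted left and giving higher absorbance at 450 nm. The gap should be clearest at low to middle concentrations and may narrow near saturation, while buffer-coated wells stay near background.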